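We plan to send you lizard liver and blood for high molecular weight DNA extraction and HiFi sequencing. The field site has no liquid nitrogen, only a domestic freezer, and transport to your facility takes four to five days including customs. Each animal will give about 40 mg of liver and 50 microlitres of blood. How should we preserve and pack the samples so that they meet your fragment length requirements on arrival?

Put the blood into ethanol and treat it as the main sample, with liver as backup. Lizard red cells are nucleated, so 50 microlitres usually provides enough DNA for HiFi, whereas liver degrades quickly.

- Collect blood into EDTA, avoiding heparin, which inhibits enzymes. Immediately mix each 25 microlitres into 0.5 to 1 ml of cold 95 to 100% undenatured ethanol, giving two tubes per animal.
- Dice the liver into 2 mm pieces within minutes of death, avoiding the gall bladder. Use at least 1 ml of ethanol and replace it after a day.
- Store everything at the back of the freezer in O-ring screw-cap tubes with ethanol-proof labels.
- Ship on dry ice if the courier can replenish it. Otherwise, use a thick insulated box with plenty of frozen gel packs and a temperature logger. Blood in ethanol generally tolerates several days chilled.

Ethanol must travel under dangerous goods rules, usually as an excepted quantity. If the courier refuses it, DESS (DMSO, EDTA and saturated salt) is a good nonflammable alternative. Avoid freezing samples without preservative, since thawing in customs would damage them.

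Arrange permits, including CITES if applicable, before collecting, dispatch on a Monday and hold back the duplicate tubes. Fragment length can only be confirmed after extraction, so send a trial sample first if you can.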